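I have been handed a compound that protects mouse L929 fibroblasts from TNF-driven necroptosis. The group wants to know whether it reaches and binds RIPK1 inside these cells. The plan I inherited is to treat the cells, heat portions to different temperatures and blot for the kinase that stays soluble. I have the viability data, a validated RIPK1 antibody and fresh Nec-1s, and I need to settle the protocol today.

I should run the cellular thermal shift assay (CETSA) as planned, with Nec-1s as the positive control.

I would hesitate if the question included RIPK3. Its standard inhibitor, GSK′872, binds the purified kinase domain without detectably shifting endogenous mouse or human RIPK3, so that job would need recombinant protein from the start. But my target is RIPK1 in mouse cells, which Nec-1s does stabilize. I have a suitable reference, and heating intact cells addresses exactly what the group asked.

1. I will divide one batch of cells among vehicle, Nec-1s and 20 µM test compound, match the solvent concentration, and treat for one hour.

2. I will heat equal portions for three minutes at temperatures spanning 44–52 °C, then cool them.

3. I will lyse every sample the same way, spin out the aggregates and blot equal volumes of supernatant for RIPK1.

4. I will normalize each band to an unheated sample from the same treatment and plot the soluble fraction against temperature. If the vehicle transition sits near an edge of the range, I will recenter the range.

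5. I will repeat this with independent cultures and compare each curve's midpoint with vehicle, looking at Nec-1s first.

A reproducible shift with our compound will support RIPK1 engagement in these cells. If Nec-1s shifts the curve and our compound does not, I will report no detectable engagement under these conditions, remembering that blots can miss small changes. If Nec-1s also fails, I will troubleshoot the run before interpreting a negative result.

Nothing here calls for ordering purified kinase, so I can seed the cells this afternoon.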